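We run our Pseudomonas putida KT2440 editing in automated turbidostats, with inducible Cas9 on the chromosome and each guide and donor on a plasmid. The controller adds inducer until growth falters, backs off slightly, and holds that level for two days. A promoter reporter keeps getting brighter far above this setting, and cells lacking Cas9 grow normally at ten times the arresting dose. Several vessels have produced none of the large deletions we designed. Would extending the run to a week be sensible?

I would change the dosing program before lengthening it. Your controller finds how much Cas9 a dividing population can bear indefinitely, and that may be too little for weaker guides. Editing only requires cells to live through the exposure and divide later. Your reporter and Cas9-free control show that there is room to induce harder.

Grow fresh cultures without inducer and note their doubling time. Switch off the growth feedback, then add about five times the arresting concentration in a single dose. Hold it for one uninduced doubling time, even if the density trace flattens. Wash the cells and spread them on plates without inducer. Verify candidates with primers outside the homology arms, followed by sequencing.

Treat this as a starting point, since the supporting evidence is sparse and comes from another species. Assign spare vessels to threefold and sevenfold doses, no inducer, and your present program. Record viable counts and deletion frequency, and adopt the most efficient treatment that leaves enough colonies. Screen about 3/p colonies to detect a frequency p with 95% probability, which means 150 at 2%. If nothing improves, the guides or repair may be limiting.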